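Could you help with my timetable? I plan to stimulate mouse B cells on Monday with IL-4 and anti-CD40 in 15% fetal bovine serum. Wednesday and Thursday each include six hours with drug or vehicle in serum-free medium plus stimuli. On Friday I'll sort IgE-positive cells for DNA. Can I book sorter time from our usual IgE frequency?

Your usual frequency assumes complete medium, and you're simplifying it midweek. Cells given the right prompt can still deliver little when a helper ingredient is absent. Certain skin yeasts make scant pigment on plain agar even with its precursor supplied, possibly because sulfur is lacking. For you, the omission is serum, and the cost would be too few cells when your booking ends.

Serum contains glucocorticoids that drive up IgE switching. Your two breaks will reduce it, though an IgG1 check would look fine. Add about 100 ng/mL corticosterone to drug and vehicle wells for both breaks, then wash and return them to serum. Rehearse once against continuous serum, adjust the dose until vehicle wells match, and book from your lowest supplemented group's frequency.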